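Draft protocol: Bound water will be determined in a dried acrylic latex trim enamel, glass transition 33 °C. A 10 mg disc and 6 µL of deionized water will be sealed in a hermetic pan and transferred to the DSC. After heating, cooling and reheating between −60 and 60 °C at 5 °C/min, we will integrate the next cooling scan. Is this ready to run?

Comments: The familiar objection, that free and bound water melt as one peak, does not apply because you integrate on cooling.

However, the sample gets only the length of the run to equilibrate, and short windows make delayed responses look like failures. Mutant enzymes that burst bacteria after a long lag are scored inactive in just this way. Your water probably won't have penetrated the disc in time, so expect no freezing bound peak and a total around 15–50% low, flattering the enamel's water resistance.

The film needs soaking before it is loaded, even with your thermal cycles:

1. Weigh dry discs and immerse them in excess deionized water for seven days.
2. Weigh companions daily, and report a fixed soak time if they never level off.
3. Seal a soaked disc, taking total water as loaded minus dry mass.
4. Run your program. If nothing appears between −40 and −50 °C, soak longer before reporting zero.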